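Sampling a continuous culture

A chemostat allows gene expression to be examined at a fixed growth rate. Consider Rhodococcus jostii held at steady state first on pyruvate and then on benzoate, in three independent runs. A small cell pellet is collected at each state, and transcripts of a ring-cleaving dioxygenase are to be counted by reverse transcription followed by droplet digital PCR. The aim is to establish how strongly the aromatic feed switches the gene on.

Digital counting depends on intact RNA just as conventional qPCR does, so the main decision is how to open the cells. Rhodococci are coated in mycolic acids, which makes mechanical disruption seem necessary. Yet millimetre-sized steel beads seldom deliver intact RNA, probably because they shear it, and more vigorous shaking is no remedy. Concentrated lysozyme succeeds nearly every time.

A drained pellet of about 10 mg is suspended in 100 µL of lysozyme at 40 mg/mL and incubated for 60 minutes at 37 °C. SDS is unnecessary. Lysis buffer from a silica column kit is then added, and purification follows the manufacturer's directions. The column is part of the method, as the same digest generally fails with TRIzol.

Residual DNA would also produce positive droplets, so DNase treatment and reactions lacking reverse transcriptase are required. Reject RNA that smears on a gel or has a 23S band no brighter than its 16S band.

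Expression could drift from the steady state during digestion. Before interpreting small changes, compare with a portion stabilized as it leaves the vessel.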